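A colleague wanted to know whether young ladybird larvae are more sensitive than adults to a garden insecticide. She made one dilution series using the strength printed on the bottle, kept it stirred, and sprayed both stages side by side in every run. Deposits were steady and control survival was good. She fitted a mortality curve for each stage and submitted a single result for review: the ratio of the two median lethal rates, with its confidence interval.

**Review.** A bottle that differs from its stated strength distorts any toxicity value given per amount of active ingredient, and such values call for an assay. This result, however, is a ratio obtained from shared solutions. Any label error multiplies both lethal rates by the same factor and cancels, so measuring the bottle's content would leave the answer unchanged.

Her analysis should go forward as it stands. Divide the adult value by the larval value, and conclude that larvae are more sensitive if the whole confidence interval lies above one.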